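When does "nothing at the end" mean "nothing all along"?

During simulated digestion of an oily medicine, the drug's concentration in the watery phase can collapse within minutes and then partly climb back. Digestion products possibly swamp the medium for a while. Someone testing only after an hour could underestimate the collapse.

Manganese injected into mouse cortex travels along nerve fibres and brightens their targets on MRI. Some brighten within hours but dim overnight, probably because clearance outruns a dwindling supply. Both cases involve a passing change that a late observation understates.

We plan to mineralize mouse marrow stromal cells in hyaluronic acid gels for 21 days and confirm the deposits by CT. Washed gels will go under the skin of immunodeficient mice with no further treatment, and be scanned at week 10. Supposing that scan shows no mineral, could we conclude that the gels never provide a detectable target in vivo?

One reading is being asked to describe ten weeks, during which opposing processes could erase an earlier state. The cases match in pattern, though not in mechanism.

| Part | Digestion | Brain | Implant |
|---|---|---|---|
| Early state | Low aqueous drug | Bright target | Visible mineral |
| Later change | Recovery | Fading | Possible resorption |
| Late look | One hour | Next day | Week 10 |

A blank scan would establish absence only at week 10. Concluding "never" could discard a useful short-term model.

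Without added BMP-2, human osteoprogenitors in gelatin methacryloyl give visible mineral in weeks 1–3, which resorbs after about week 5. This is thinly documented, and only a reason to suspect the same of these gels. To settle it, scan weekly through week 5 at a fixed threshold, comparing each implant with its baseline. Transient mineral should appear early and then decline. If it does, finish measurements before the decline, provisionally by week 3, or add BMP-2 at implantation for a lasting target.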